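Procedures that make living things measurable also act on them, so a control that shares the procedure is itself a treated sample.

The bright pulses used to monitor photosynthesis are one example. Given more often than hourly to Arabidopsis in prolonged cold and strong light, they can cause a decline that gets blamed on the cold. Possibly they swamp electron carriers when repair is sluggish.

Electrical pacing can err the other way. It standardises the beating of heart cells grown from stem cells, but may conceal inherited differences in the length of each electrical beat, probably by cutting short the interval in which voltage differences develop.

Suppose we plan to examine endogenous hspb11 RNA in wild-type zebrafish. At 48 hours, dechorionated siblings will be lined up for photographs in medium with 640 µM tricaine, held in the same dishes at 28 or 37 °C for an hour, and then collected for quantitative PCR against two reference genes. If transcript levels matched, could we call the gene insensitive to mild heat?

Both groups receive a handling aid during the stress, as the flashed plants do, and like pacing it overrides the tissue's own activity. That aid is tricaine. Equal levels could therefore mean a blocked response, and we might misclassify an inducible gene.

The hspb11 fluorescent reporter loses its response to this heating when tricaine is present for just that hour, apparently because induction depends on heightened muscle activity. Whether the endogenous transcript does so is not established, so check as follows.

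1. Prepare heated and unheated groups, with and without tricaine, using 20–30 embryos each.
2. Heat in wells that allow movement, and confirm increased twitching in undrugged embryos.
3. Divide each heated value by its matching control. Suppression should appear as a smaller ratio with tricaine.
4. Judge heat responsiveness from the unanaesthetised pair, immobilising them only for final photographs and collection.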